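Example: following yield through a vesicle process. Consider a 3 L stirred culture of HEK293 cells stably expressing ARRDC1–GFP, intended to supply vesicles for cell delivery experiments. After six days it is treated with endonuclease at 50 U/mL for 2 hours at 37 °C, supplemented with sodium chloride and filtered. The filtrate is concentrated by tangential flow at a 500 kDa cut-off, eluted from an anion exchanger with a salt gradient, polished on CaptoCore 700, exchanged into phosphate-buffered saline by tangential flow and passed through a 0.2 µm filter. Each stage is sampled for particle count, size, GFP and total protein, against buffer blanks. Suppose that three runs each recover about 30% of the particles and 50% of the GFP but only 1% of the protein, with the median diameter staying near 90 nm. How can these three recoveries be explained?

The process is removing nearly all the soluble protein while keeping a useful share of the vesicles, and it probably favours those carrying GFP. Particles per milligram of protein rise about 30-fold, GFP per milligram about 50-fold, and GFP per particle about 1.7-fold.

Protein recovery is lowest because most protein in the harvest was never in vesicles. It passes through the 500 kDa membrane, separates on the anion exchanger or is trapped inside the CaptoCore beads, whose shells exclude vesicles.

Particle recovery reflects modest losses multiplied over several operations. Six steps that each keep about 82% would leave roughly 30%. Some of that loss is also useful, since the starting count includes unloaded vesicles, debris and aggregates.

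GFP recovery exceeds particle recovery because the particles that survive carry more GFP on average than those lost. Could free GFP be inflating the figure? The fusion protein is only about 75 kDa, so soluble copies should be removed by both tangential flow steps and the CaptoCore resin. Any present in the harvest would therefore lower the apparent recovery, and could hardly explain its being high.

The steady 90 nm median argues against extensive aggregation or fragmentation, and agreement across three runs shows that the pattern is reproducible. Comparing GFP per particle across the stage samples will show where the enrichment occurs, while the largest fall in GFP identifies the best step to optimise.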